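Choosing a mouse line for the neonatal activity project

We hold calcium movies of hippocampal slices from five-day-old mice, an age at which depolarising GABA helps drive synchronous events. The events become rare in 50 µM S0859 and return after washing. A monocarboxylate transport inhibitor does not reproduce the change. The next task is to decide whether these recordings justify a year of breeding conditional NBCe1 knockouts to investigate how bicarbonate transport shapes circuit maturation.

Do not commit to the colony on these movies alone. S0859 at 50 µM can eliminate GABA-A responses in minutes while sparing glutamatergic transmission. That could stop neonatal events without any contribution from the transporter, and neither washout nor the monocarboxylate control excludes it.

1. Check the receptors first, matching the age, dose and exposure used for imaging. Puff 30 µM isoguvacine before, during and after S0859, with tetrodotoxin present. Spontaneous currents are unsuitable because they dwindle whenever a slice goes quiet. This step matters most, since the block rests on sparse evidence from cultures and its strength in slices is unknown.

2. Collect those responses at several voltages in whole-cell mode, using defined chloride and strongly buffered pH. Fit I = g(V − E_GABA), because a smaller current could reflect either lost conductance or a changed driving force. Receptor inhibition reduces g, while changed gradients chiefly shift E_GABA.

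3. Calculate 1 − g_drug/g_baseline, and do the same for vehicle. Responses can run down during a recording, so only the excess loss counts against the drug.

4. If g drops, find a gabazine concentration that lowers it equally and repeat the imaging. A comparable loss of events means receptor block could explain our movies.

5. Pilot an NBCe1 knockdown, measuring pH recovery, GABA-A conductance and event rate. This tests the transporter without the drug. Measure resting pH, chloride and E_GABA too, since losing NBCe1 need not alter them.

6. If knockout tissue can be borrowed, apply S0859 to it. An effect that survives does not require NBCe1, although related transporters could contribute.

7. Treat the breeding plan as supported only if reducing transport suppresses events with GABA-A conductance intact. Until then, the animal request should say that S0859 reduced activity and that we have not separated receptor inhibition from transporter inhibition.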